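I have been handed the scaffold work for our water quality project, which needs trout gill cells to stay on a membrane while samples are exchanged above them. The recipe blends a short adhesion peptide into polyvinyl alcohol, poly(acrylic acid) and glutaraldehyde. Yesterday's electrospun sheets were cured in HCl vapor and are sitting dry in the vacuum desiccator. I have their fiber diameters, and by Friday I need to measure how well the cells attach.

My instinct is to rinse off the acid, but curing has not secured the peptide. Starting with water or medium would drain it away, and my cells would effectively meet bare polymer. So I will put the dry sheets straight into 1 M NaOH for 12 hours at room temperature, wearing protection against the caustic. That should retain it without coupling chemistry. Only then will I wash with medium until the pH matches fresh medium. I cannot assume this carries over to trout cells, so I will check attachment after gentle shaking against peptide-free sheets soaked identically.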